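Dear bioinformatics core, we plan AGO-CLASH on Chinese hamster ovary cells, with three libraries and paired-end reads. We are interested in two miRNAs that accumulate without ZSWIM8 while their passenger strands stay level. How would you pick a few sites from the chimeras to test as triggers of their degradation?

Increased transcription would be the usual worry, but that should raise the passenger strands too.

Our concern is that chimeras record only the opening step, binding, and many things that start a process cannot complete it. Hormone-deficient fly larvae fed cholesterol, for instance, can moult once, appear rescued, and then stall. Your most abundant chimeras may similarly be dead ends, probably because degradation usually needs extensive 3′ pairing as well. Counts can mislead in mice, although experience varies between labs, so for hamster we can only suspect it.

We would keep low-count sites and filter for a perfect seed match, no mismatch run longer than seven after it, six consecutive pairs in the miRNA's last 13 nucleotides, and conservation of both paired stretches. We would then rank by predicted binding energy of the 3′ region alone. Please check where counterparts of known triggers fall before testing three sites per miRNA.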